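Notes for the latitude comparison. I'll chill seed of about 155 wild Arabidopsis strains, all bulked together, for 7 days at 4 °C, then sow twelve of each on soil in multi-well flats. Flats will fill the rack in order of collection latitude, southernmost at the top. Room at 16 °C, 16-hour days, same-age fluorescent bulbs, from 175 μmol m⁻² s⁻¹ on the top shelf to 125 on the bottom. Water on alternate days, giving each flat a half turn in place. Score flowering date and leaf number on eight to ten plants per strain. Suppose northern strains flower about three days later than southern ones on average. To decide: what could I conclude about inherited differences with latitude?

With this layout, I couldn't conclude that the three days reflect inherited differences. Latitude and shelf height change together, so the rack alone could produce the result.

The northern strains would get about 29% less light, roughly 7 versus 10 mol m⁻² per day at the extremes. Lower light tends to slow growth and delay flowering, which is the direction of the supposed difference. Lower shelves are often cooler too. Is that enough for three days? At 16 °C, flowering will take many weeks, so three days is only about 5% of a rough 60-day wait. This light gradient, or a difference of about one degree, could plausibly supply all of it.

Bulking the seed together reduces maternal differences but does nothing about position. Half turns only even out conditions within a flat, and more plants per strain just measure the combined strain and shelf effect more precisely. Leaf number is less tied to growth rate, but also responds to light and temperature. Adjusting for shelf afterwards would remove most of the latitude contrast with it.

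Change before sowing: split each strain's twelve plants across the shelves, randomise positions within each shelf, and record flat and shelf. Analyse flowering against latitude with shelf as a block and strain as the unit of replication. If the northern delay persists within shelves, it will support an inherited association with latitude under these conditions.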